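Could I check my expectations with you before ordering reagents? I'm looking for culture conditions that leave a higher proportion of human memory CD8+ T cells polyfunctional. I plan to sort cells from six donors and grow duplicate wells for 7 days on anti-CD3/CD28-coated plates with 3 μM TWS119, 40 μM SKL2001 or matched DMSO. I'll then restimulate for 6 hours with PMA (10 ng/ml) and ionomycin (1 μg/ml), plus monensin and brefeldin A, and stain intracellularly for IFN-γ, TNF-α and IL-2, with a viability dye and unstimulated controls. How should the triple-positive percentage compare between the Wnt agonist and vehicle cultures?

The first thing I notice is the week in 3 μM TWS119. Inhibiting GSK-3β at that sort of dose tends to restrain T cell proliferation as well as effector differentiation, and SKL2001, which stabilises β-catenin by disrupting its binding to Axin, may do likewise. So your treated cells will probably have divided fewer times than the DMSO cells. Since repeated division under strong stimulation tends to go with loss of IL-2 production, could they look better just for that reason?

They could, in part, but would that change your answer? It would if you were claiming that Wnt signalling acts independently of division, or if you needed the largest possible number of cells. You're asking which conditions leave a higher proportion polyfunctional. If holding back division helps cells keep all three cytokines, that's simply one way the condition works, and those cells really are triple-positive. Your live gate and percentage readout measure the thing you want.

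As for the direction, seven days on anti-CD3/CD28 should push the vehicle cells towards an effector state, with plenty of IFN-γ, less consistent TNF-α and relatively little IL-2. IL-2 will therefore usually limit the triple-positive gate, and it's what less differentiated memory cells retain best. PMA and ionomycin bypass the receptor, so you'll be reading that retained capacity fairly directly.

I'd expect a higher triple-positive percentage with both agonists than with DMSO, mainly through preserved IL-2, although I couldn't tell you the size of the gain or which compound will do better. Baselines will vary considerably between people, so average the duplicates, set the cytokine gates using your unstimulated controls, and compare each drug with its own donor's vehicle across the six donors. I'd go ahead and order.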